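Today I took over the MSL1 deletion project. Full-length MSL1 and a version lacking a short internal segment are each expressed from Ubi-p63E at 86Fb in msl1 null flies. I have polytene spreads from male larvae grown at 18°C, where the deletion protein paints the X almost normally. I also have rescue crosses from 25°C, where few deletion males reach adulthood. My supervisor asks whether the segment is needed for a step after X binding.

That interpretation requires the dying males to have normal X binding, and nobody has looked at them. The cool-reared larvae may simply have had more MSL1, enough to hide a binding defect. Unlike GAL4/UAS, this promoter can give higher protein levels at 18°C. That rests on females co-expressing MSL1 and MSL2, and the size is uncertain, so I must check our males.

First I will make spreads from 25°C larvae and set up rescue crosses at 18°C, always pairing deletion and full-length lines at equal copy number.

I will also blot male salivary glands from both temperatures for MSL1 and MSL2, including wild-type males and twofold dilutions. For each independent rearing, R is the loading-normalized signal at 18°C divided by that at 25°C. A confidence interval for log R entirely above zero would point to extra protein in the cold.

I will propose a role after binding only if good X staining and poor survival occur at the same temperature.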